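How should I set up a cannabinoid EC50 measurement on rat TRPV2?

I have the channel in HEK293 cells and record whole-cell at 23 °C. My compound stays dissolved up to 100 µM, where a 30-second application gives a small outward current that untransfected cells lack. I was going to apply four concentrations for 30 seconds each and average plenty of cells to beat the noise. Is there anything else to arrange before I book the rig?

Arrange temperature control, because you should prime each cell once at about 60 °C and then measure the curve at 42 °C.

These do different jobs. Priming sensitizes the channel and enlarges the response, but at room temperature that response can still be climbing minutes later. A 30-second reading would fall short of steady state, and averaging cannot remove that bias. Keeping the primed cell warm brings the plateau within reach. Warmth alone gives only about a doubling, and repeated dosing adds little.

1. Use calcium-free solutions containing 5 mM EGTA outside and 10 mM inside. Take one cell per coverslip, since its neighbors get heated too.
2. Break in at 25 °C and hold at −70 mV without agonist.
3. Heat once at 5 °C/s to about 60 °C, looking for a steep inward current near 55 °C. Don't assume 2-APB can replace this step.
4. Bring the perfusate to 42 °C, below the heat threshold, and leave it there.
5. Hold at 0 mV and ramp from −100 to +100 mV at 0.4 V/s every second until the baseline is stable.
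6. Apply 10, 30, 60 and 100 µM, letting each response level off. Add concentrations where the response changes most.

Subtract the primed 42 °C baseline and fit I = Imax/[1 + (EC50/c)^h], with c the concentration and h the Hill coefficient. Treat −100 and +100 mV separately. Four points barely constrain three parameters, so call the EC50 unresolved if the top is still rising steeply. Otherwise, report an apparent EC50 for heat-primed channels at 42 °C.

Heat your vehicle and untransfected controls identically to expose drift and leak. Support for this approach is thin, and 42 °C is not a proven optimum, so confirm the plateaus in your own traces.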